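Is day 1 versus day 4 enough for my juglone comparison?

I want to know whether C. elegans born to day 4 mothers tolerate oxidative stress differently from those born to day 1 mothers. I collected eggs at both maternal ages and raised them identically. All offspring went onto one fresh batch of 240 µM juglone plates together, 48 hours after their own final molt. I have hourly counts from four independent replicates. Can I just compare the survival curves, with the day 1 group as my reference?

Yes, compare them as planned.

A day 1 reference causes trouble when it describes the age of the animals being stressed. Juglone resistance can rise to a peak near adult day 3 before declining, so new adults may fare worse than old ones. Whether that reflects uptake or developing defenses is unsettled. Labs also differ on the early trend, so anyone measuring it should pilot several ages and check with another stressor.

In your experiment, days 1 and 4 describe the mothers. Every worm on juglone was 48 hours past its own final molt, so the groups have no difference in adult age to distort the comparison. You don't need an adult age series to answer your question.

Plot Kaplan–Meier curves for the two groups, censor animals that crawled off, and use a log-rank test stratified by replicate. Show each replicate's median survival as well, so readers can judge consistency. Report the outcome as the effect of these two maternal ages on offspring juglone survival at the age you tested.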